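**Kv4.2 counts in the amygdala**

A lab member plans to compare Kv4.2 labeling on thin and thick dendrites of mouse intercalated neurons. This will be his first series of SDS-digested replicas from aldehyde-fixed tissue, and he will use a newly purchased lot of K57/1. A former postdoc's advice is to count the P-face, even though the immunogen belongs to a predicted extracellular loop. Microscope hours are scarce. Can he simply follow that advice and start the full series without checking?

The advice is correct. In aldehyde-fixed intercalated cells from rat or mouse amygdala, K57/1 gives Kv4.2-dependent labeling on the cytoplasmic side, so replica gold appears on the P-face. Choosing the E-face from the immunogen would miss it. He should plan for P-face counting, but a new lot and a new preparation each call for a look at both faces before the full series.

1. **Use the established fixation.** Perfuse with 1% formaldehyde containing 15% of a saturated picric acid solution. Staying with these conditions keeps the tissue comparable to that in which the labeling is known.
2. **Survey both faces in the first replicas.** Apply K57/1 at 2.5 μg/ml and record separate P-face and E-face densities. This matters most, because images of one face cannot show what the new lot does on the other.
3. **Process Kv4.2 knockout tissue alongside.** Both faces should be unlabeled. Loss of the gold shows that it depends on the channel, whereas gold that persists unchanged is background.
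4. **Compare a second region of the protein.** Give other replicas the antibody to C-terminal residues 454–469 at 1.6 μg/ml. It labels the P-face, as its intracellular target predicts, and K57/1 should show the same distribution.
5. **Verify the side in sections.** Use pre-embedding gold after freeze-thawing tissue fixed in 4% formaldehyde, 0.05% glutaraldehyde and the same proportion of picric acid. Particles should line the inner membrane surface. The two techniques fail in different ways, which makes their agreement persuasive.
6. **Record the face without assigning a cause.** The mechanism remains an open question, and none of these controls identifies the binding site.
7. **Commit to the counting rule.** When the P-face gold is missing from the knockout and matches the C-terminal pattern, treat it as real and spend the remaining microscope hours on P-faces of thin and thick dendrites.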